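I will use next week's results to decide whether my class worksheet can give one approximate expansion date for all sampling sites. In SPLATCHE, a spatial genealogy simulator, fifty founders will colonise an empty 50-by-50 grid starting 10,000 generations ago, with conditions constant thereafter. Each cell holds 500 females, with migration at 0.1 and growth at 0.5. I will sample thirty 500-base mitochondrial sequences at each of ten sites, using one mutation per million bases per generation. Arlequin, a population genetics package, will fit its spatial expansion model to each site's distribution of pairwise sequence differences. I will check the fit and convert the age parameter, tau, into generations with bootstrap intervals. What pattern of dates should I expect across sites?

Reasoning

The mutation rate for the whole sequence is 500 times one in a million, or 0.0005 per generation. Two lineages separated for 10,000 generations should therefore differ by about ten mutations. I expect tau near ten, with each unit representing 1,000 generations.

The sites differ in when the colonists reach them, which could make distant ones look younger. With migration of 0.1 shared among four neighbours, the diffusion coefficient is about 0.025. The front advances at roughly twice the square root of growth times diffusion, or 0.2 cells per generation. Even the 70-cell diagonal takes only around 350 generations, or somewhat longer with a discrete, noisy front. That shifts tau by a few tenths at most, and lineages often trace back beyond local arrival anyway.

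Recent common ancestry within a cell could matter more, since it creates nearly identical sequences. Here each cell receives about fifty migrant females per generation. Looking backwards, a pair has a one in 500 chance of merging each generation, against about one in five of separating. Even allowing for return visits, only a few percent merge recently. The rest scatter among 1.25 million females and mostly meet during the expansion. Each site should thus show one main peak, and Arlequin's spatial model allows for the small excess at zero.

I also need to consider whether observed differences faithfully measure that time. Fifty founders contribute only about 0.05 ancestral differences, and ten mutations across 500 bases lose only one or two percent to repeat hits. Neither bias matters much. Random mutation and genealogy will cause more scatter, plausibly a thousand generations or so, which should swamp the arrival delays.

I am fairly confident that the dates will cluster around 10,000 generations ago, with mostly overlapping bootstrap intervals and no clear geographical trend. Go ahead as planned, expecting one approximate expansion date to serve for all ten sites on the worksheet.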